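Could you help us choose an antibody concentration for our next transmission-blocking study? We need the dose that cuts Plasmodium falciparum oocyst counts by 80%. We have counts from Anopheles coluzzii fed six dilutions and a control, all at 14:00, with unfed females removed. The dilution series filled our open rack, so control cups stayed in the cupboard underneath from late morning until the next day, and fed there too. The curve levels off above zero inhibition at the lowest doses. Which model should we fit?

Repeat the series under uniform lighting before choosing a dose. Darkness around the meal raises oocyst prevalence and intensity, even with matched feeding times and similar meals. Your cupboard controls could therefore inflate inhibition at every dilution, making the required dose look too low. Curve fitting cannot separate these effects.

Keep every cup dark for three hours beforehand, under foil during feeding, and in an opaque container for about 18 hours afterwards. Then resume the 12:12 cycle. Recalculate inhibition as 100 × (1 − treated/control) and estimate the dose from that curve.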